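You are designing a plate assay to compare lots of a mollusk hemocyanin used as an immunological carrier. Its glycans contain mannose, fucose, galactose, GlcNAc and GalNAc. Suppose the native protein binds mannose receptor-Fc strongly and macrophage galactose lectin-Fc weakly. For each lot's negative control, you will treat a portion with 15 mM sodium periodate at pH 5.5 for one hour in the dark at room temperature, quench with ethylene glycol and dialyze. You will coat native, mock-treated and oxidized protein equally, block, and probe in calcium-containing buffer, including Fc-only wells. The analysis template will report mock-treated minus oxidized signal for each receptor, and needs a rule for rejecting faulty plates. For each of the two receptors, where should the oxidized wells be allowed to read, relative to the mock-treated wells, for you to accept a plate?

A rejection rule should fire only on a result that a sound plate would not give, so I have to work from what periodate does to this protein. It cleaves between neighbouring hydroxyls in sugar rings and leaves aldehydes. At 15 mM for an hour, it should attack exposed neutral sugars extensively, but it does not cleanly remove glycans. Quenching and dialysis dispose of leftover oxidant, while the mock treatment accounts for acidity and handling. Equal coating and added calcium remove two other causes of misleadingly low signal.

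Mannose receptor recognises terminal mannose, fucose and GlcNAc through the very hydroxyls that periodate attacks. Its starting signal is strong, so losing those ligands should outweigh modest side effects. If that signal failed to fall, I would distrust the plate or the oxidized preparation.

Terminal galactose and GalNAc are vulnerable too, but the galactose lectin has little signal to lose. Meanwhile, the aldehydes remain on the hemocyanin, because ethylene glycol only consumes periodate. They can react with lysines, cross-linking this large assembly and changing which surfaces and surviving glycans are accessible. They can also capture probe protein. Blocking reduces that capture, and Fc-only wells reveal sticking through the tag, but neither excludes interactions with the lectin portion. A small gain by these routes could match or exceed the small loss.

The template would then report zero or a negative number on a correctly run plate. If I demanded a positive difference, I could reject good plates repeatedly and select against lots whose lectin binding is weakest. I am confident of the direction for mannose receptor, but cannot predict it for the galactose lectin.

I will therefore require oxidized wells to read below mock-treated wells, by clearly more than replicate scatter, for mannose receptor only. For the galactose lectin they may read below, level or above, with negative differences retained but not interpreted as amounts of glycan binding. A known GalNAc ligand on each plate will tell me whether that probe worked.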